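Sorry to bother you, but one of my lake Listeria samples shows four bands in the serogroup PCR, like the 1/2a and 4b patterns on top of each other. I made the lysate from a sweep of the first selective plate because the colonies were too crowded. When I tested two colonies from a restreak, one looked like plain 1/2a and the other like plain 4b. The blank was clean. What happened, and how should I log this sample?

Your sweep almost certainly picked up two strains. The 1/2a type gives the 691 bp band, the 4b type gives 597 and 471 bp, and both give 370 bp, making four in total. Some single strains (the 4b variant IVb-v1) also give these four bands, but their pattern would persist in single colonies, whereas yours separated. Mixed strains are common in surface water, and the clean blank argues against reagent contamination.

I'd log it as one Listeria-positive sample with two isolates, for example: "Mixed culture. Isolate A, PCR serogroup IIa (presumptive 1/2a); isolate B, PCR serogroup IVb (presumptive 4b). Initial four-band result from plate sweep, resolved on restreaking." Use the serogroup names because IIa also includes 3a, and IVb includes 4d and 4e. Count the sample once for prevalence and both isolates in your serogroup tally.

Streak each colony once more on nonselective agar, confirm its pattern and species by your usual method, and freeze the two separately. Only if a well-purified colony still gives four bands would I suspect IVb-v1 as well.

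Next time a plate is crowded, restreak first or plate tenfold dilutions of the enrichment, then type about five separate colonies so you have a better chance of catching a second strain.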